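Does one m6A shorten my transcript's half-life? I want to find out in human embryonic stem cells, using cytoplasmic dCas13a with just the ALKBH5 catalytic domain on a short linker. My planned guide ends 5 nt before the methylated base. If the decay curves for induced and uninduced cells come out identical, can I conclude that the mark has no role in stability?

No, because the mark may still be there. With this editor, guides covering an m6A can demethylate it where adjacent guides fail, even though ALKBH5 prefers single-stranded RNA. This is known for SOX2 and only indirectly supported elsewhere, so check your site. Compare two covering spacers, starting with one complementary to −14 through +13 around the adenosine. Measure methylation by SELECT ligation qPCR, normalised to transcript abundance, against uninduced cells, a non-targeting guide and the inactive H204A fusion. Interpret half-lives only once you have a guide that demonstrably lowers methylation.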